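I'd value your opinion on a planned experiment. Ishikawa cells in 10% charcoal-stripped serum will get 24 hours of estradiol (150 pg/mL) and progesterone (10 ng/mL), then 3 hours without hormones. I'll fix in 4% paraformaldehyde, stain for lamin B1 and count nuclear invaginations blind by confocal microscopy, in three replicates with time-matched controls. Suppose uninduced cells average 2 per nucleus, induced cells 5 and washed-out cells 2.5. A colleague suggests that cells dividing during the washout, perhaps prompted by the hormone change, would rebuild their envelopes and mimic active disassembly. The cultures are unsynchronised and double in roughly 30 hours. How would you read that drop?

The fall from 5 to 2.5 removes about 83% of the induced excess in three hours, so any alternative explanation must act on most of the population. Mitosis does rebuild the envelope, but with a 30-hour doubling time only about 7% of cells divide during the washout. Their daughters would make up roughly 13% of the nuclei, and even if they had no invaginations at all, the mean would fall only to about 4.3. Reaching 2.5 would require half the nuclei to be newly formed, or over 80% if daughters returned to the baseline of 2. Hormone withdrawal is very unlikely to deliver that, because steroids and fresh serum act mainly in G1, many hours before mitosis.

The washout also does more than remove hormones. Rinsing and fresh medium briefly alter temperature, pH and serum signalling, which can change cytoskeletal tension and nuclear shape. To explain the result, that disturbance would have to erase half the invaginations and persist for three hours. This is unlikely with warm, equilibrated medium, and it would show in the time-matched controls, provided the cells kept on hormones receive the same rinses and vehicle. Any steroid retained by cells or plastic would slow the reversal, making the drop an underestimate.

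Paraformaldehyde, permeabilisation and mounting can shrink or wrinkle nuclei, but all groups receive the same processing, and there is no evident reason for it to smooth only the washed-out nuclei.

The drop is best read as real, rapid reversal of hormone-induced, lamin B1-positive invaginations in interphase cells, assuming cells kept on hormones remain near 5. Division accounts for at most roughly 0.7 of the 2.5 lost per nucleus at the stated growth rate. The counts alone do not distinguish energy-dependent dismantling from relaxation once hormonal support ends, but the experiment is sound as planned.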